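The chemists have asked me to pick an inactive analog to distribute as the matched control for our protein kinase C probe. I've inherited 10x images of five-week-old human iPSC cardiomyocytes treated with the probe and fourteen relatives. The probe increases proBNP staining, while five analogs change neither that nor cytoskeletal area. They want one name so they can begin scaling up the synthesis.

A weaker analog could triple NPPB expression and still look blank in these human cells, which would spoil every experiment using it as a control. I need mRNA measurements before choosing.

I'll give the whole series 24 hours at nontoxic doses, serum-free, then run NPPA and NPPB qPCR across four differentiations. Vehicle variation will define my threshold. Endothelin-1 and the gentler bryostatin-1 (10 nM) must both respond. I'll only name an analog whose upper confidence limits stay below that threshold for both genes. Until then, synthesis should wait.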